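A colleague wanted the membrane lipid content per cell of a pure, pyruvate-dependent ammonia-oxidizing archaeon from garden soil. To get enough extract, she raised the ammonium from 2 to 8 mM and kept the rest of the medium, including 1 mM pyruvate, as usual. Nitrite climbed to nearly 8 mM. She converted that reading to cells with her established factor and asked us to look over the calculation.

Her cell number may be too high, which would make lipid per cell too low. Pyruvate is used up removing the peroxide that accompanies ammonia oxidation, so more ammonium requires more pyruvate. Once it runs short, division can stop while nitrite keeps climbing. She should count a retained sample and divide by that instead. Next time, she should supply at least 1 mol of pyruvate per 2 mol of ammonium, here 4 mM. That ratio is a working recipe from *Nitrososphaera viennensis*, so she should check it with late counts of her isolate.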